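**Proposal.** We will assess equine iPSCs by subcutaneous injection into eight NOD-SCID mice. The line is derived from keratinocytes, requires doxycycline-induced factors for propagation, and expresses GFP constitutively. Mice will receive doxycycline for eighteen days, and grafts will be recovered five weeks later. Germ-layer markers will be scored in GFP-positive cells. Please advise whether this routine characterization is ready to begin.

**Review.** Most readers will ask whether mouse nerves and vessels could be mistaken for graft derivatives, but scoring only GFP-positive cells answers that.

My concern is that a continuing requirement is being treated as a temporary aid. A population that expands only under an imposed signal may contract without it, however well it has taken hold. The longer the gap before sampling, the less may be left.

Here the gap is five weeks, following very little supported growth. Similar porcine grafts can shrink to half their diameter in one week, probably from persistent transgene dependence. That evidence is narrow and does not establish what horse cells do, but an empty site could be wrongly blamed on the line's developmental capacity.

Please revise before starting. Maintain 2 mg/mL doxycycline in the water until tumors approach 10 mm, within approved limits, provisionally allowing seven weeks. Then withdraw and record diameters daily, which should settle whether equine grafts regress. Collect after seven days, when pig grafts can already express markers of all three layers, or earlier at half the diameter or 5 mm. If you need more mature tissue, pilot longer withdrawal in additional animals and choose the harvest day from their size curves.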